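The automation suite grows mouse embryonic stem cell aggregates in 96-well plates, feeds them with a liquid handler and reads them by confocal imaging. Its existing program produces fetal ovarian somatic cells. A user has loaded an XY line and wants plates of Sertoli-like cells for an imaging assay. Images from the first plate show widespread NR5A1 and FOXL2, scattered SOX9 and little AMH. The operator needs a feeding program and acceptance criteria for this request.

NR5A1 marks gonadal somatic cells of either sex, and under the ovarian program even XY cells take the ovarian route. Inhibiting WNT changes that outcome, so the essential edit is to the day 4 reservoir.

1. Supply epiblast-like cells induced for 42 hours. Prepare all later feeds in supplemented Glasgow's medium. KnockOut Serum Replacement works at 15%, but 10% is preferred.
2. Dispense cells for aggregation on day 0 with CHIR99021 at 14 μM, BMP4 at 1 ng/mL and EGF at 50 ng/mL. CHIR99021 stays because it drives Nr5a1 expression.
3. Program a day 2 exchange into retinoic acid at 3 μM, Sonic hedgehog at 30 ng/mL, PD0325901 at 1 μM, BMP4 at 1 ng/mL and EGF at 50 ng/mL.
4. **Program the day 4 exchange to give IWR1 at 20 μM, BMP4 at 20 ng/mL and FGF9 at 2 ng/mL.** These are final concentrations, so account for liquid left in each well. BMP's ovarian role in the embryo is no reason to delete it, as functional Sertoli-like cells develop in this mixture. Extra FGF9 will not do the inhibitor's job.
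5. Reserve one column without IWR1 as a baseline. Any dose series must include 20 μM, because the lowest effective concentration is unknown.
6. Schedule collection for about day 8, since day 6 is premature.
7. Image AMH and PAX8 along with SOX9. A SOX9 count alone also picks up PAX8-positive supporting-like cells.
8. Pool spare wells and sort the Nr5a1-high, Sox9-high, PDGFRα-negative fraction when purified cells are required. Accept the plate if Nr5a1-positive cells show more Amh, Dhh and Hsd17b3, and less Foxl2, Fst and Rspo1, than the baseline.

Markers do not prove function, and functional evidence across lines is thin. To check a new line, graft its cells into neonatal tubules, ablate the host Sertoli cells and look for spermatids after five to seven weeks of culture.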